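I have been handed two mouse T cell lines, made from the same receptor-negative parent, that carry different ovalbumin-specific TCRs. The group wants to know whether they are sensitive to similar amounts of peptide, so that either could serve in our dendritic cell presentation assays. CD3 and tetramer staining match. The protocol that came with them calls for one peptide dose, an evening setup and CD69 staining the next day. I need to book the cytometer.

CD69 piles up towards a ceiling, so by tomorrow a receptor needing perhaps ten times more peptide could look just as good as its partner. I will therefore set up in the morning and stop both lines, along with their anti-CD3 controls, after about 4 hours. I will also titrate the peptide and divide the weaker line's required dose by the stronger line's at equal CD69. That timing is only lightly tested and may differ in mouse cells, so I will first sample 2, 4, 6 and 20 hours to find when the stronger response is visible but still growing.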